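Baculovirus can be used to ferry protein into mammalian cells, tucked inside its loose envelope. I read that filtering a concentrated stock can cripple this delivery, probably by shearing the envelope and spilling the contents. Gene delivery barely suffers, so the stock still passes titration.

What I take from this is that cleanup can remove a lightly held passenger while sparing the carrier, and checking the carrier won't reveal it.

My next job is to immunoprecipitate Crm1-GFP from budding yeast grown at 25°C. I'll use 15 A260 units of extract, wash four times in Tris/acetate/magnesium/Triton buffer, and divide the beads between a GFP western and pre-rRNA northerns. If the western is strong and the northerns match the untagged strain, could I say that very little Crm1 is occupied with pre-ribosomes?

Crm1 is my carrier, pre-ribosomes are its passengers, and the western is my titration. It would look just as good after the cargo had gone, so I could badly underestimate occupancy. Without even the known pre-40S and pre-60S cargoes, I could claim nothing.

The resemblance doesn't make shear the culprit. What is known is that this buffer, reliable for assembly factors, can lose every Crm1-bound pre-rRNA, even nucleolar 35S. Why remains open.

I'll split an extract and compare it with the complete alternative: 25 mM sodium phosphate at pH 7.2, 150 mM NaCl, 2 mM EDTA, 50 mM NaF, 0.1 mM vanadate, 0.2% NP-40 Alternative, and protease and RNase inhibitors. That half should yield 35S, 27S and 20S with no Ran added.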